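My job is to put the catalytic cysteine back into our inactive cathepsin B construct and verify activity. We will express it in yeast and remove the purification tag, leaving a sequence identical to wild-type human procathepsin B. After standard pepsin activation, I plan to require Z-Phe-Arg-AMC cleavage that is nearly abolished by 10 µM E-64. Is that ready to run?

This pass mark asks for inhibitor binding on top of catalysis, and indirect criteria can overlook real activity. Some RNA-cutting Cas13d enzymes, for instance, disturb many genes yet look harmless when judged by ribosomal RNA breakage, possibly because they prefer other substrates.

For that to happen here, my enzyme would have to differ from those the test suits. Repaired natural paralogs do, since they retain other substitutions. They can work despite E-64 resistance, failed probe labeling and rapid self-digestion, and so need prompt comparison with the inactive parent after brief activation.

My construct has no other substitutions. The repair yields normal human cathepsin B, which E-64 inhibits. I'll go ahead unchanged.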